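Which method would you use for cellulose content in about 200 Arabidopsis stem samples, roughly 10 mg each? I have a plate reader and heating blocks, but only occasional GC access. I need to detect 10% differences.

I'd use the Updegraff method with an anthrone plate assay. It measures crystalline cellulose, suits your sample size and needs no GC.

Ball-mill the dried stems, wash with 70% ethanol and then acetone, and dry. Weigh about 2 mg of residue in duplicate into screw-cap tubes, using a balance reading to 0.01 mg or better. Add 1 mL of acetic acid, nitric acid and water (8:1:2) and heat at 100 °C for 30 minutes in a fume hood. This also removes starch. Centrifuge, wash with water and acetone, dry, and dissolve in 175 µL of 72% sulfuric acid for about 45 minutes, vortexing well. Dilute to 1 mL.

Mix 10 µL with 90 µL of water and 200 µL of fresh anthrone (2 mg/mL in concentrated sulfuric acid). Heat at 80 °C for 30 minutes in a resistant plate, cool and read at 625 nm against glucose standards on that plate. Multiply by 0.90 for cellulose.

A 10% relative difference needs about six biological replicates per line at 5% overall variation, or twelve at 8%, so pilot with wild type. Sample matching stem segments, randomize batches and include a pooled control in each. Pellet loss is the main error, so leave some liquid behind when washing. Save the GC for checking hemicellulose sugars in interesting lines.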